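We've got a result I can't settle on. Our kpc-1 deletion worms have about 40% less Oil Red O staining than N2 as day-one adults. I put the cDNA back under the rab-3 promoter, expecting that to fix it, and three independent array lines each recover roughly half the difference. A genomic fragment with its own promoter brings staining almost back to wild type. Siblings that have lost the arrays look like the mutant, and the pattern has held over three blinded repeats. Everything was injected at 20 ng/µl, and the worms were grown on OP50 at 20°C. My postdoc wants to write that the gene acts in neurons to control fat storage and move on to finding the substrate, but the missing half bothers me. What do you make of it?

My best bet is that neurons account for part of the effect and another tissue supplies the rest. The intestine is the obvious candidate, since it stores the fat and expresses kpc-1. Your controls make the partial rescue convincing, but the genomic construct differs in more than tissue coverage.

The next possibility is that the rab-3 construct gives the wrong level or timing of expression, although three similar lines argue somewhat against dose. Third, the cDNA may lack something, such as another isoform, introns or the native 3' UTR. Finally, overexpressed neuronal KPC-1 might partly substitute for another tissue's supply, perhaps through secretion. That is uncertain for fat storage, since for some phenotypes it works only in the cells that make it.

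I'd do one more round of injections, putting the same cDNA under the kpc-1 promoter, under ges-1, and under rab-3 and ges-1 together. Add rab-3 alone at 5 and 50 ng/µl, keeping total DNA constant, and stain everything alongside the genomic line.

If only the combination matches the native promoter's full rescue, both tissues can contribute. If changing the dose closes the gap, neurons are sufficient. If the native promoter also gives half, suspect the cDNA construct and drive the genomic coding region and its UTR with rab-3. Whichever rescues, use neuronal and intestinal knockouts to check where the gene is normally needed. Check pumping and staging too, because reduced feeding or delayed development can lower staining.

Your postdoc can start on substrates meanwhile, but for now I'd write that neuronal expression partially restores fat storage.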